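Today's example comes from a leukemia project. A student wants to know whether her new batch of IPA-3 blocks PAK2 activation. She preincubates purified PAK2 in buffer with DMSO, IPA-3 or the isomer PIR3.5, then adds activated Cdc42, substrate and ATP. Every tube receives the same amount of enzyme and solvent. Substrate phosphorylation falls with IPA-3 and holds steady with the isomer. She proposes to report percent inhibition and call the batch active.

Should we let her? Yes. Remember when this pair causes trouble. In living cultures, the supposedly inactive isomer can outkill IPA-3 in certain lines, and the amount of IPA-3 inside each cell varies with line and crowding. But look at what she pipetted: purified enzyme. Nothing in those tubes can die or take up drug. So she subtracts the no-enzyme blank, calculates 100 × (1 − treated signal / DMSO signal), and presents PIR3.5 as her negative control. Her conclusion that the batch inhibits PAK2 activation stands.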